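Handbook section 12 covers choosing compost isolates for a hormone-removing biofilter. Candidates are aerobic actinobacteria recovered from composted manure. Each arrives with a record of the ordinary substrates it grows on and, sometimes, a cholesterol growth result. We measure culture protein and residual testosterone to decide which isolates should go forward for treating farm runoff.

1. Prepare 0.5–1 mM testosterone in mineral medium three ways: carrier-free, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol. This step matters most, because the carriers cannot substitute for each other and any single recipe can miss a degrader.

2. Include isolates that use plain cholesterol. They may still need a carrier for testosterone, despite its greater solubility.

3. Check carrier levels on a familiar substrate, since inhibition would resemble inability.

4. Match every preparation with an inoculated hormone-free flask, and subtract its protein. This discounts growth unrelated to testosterone.

5. Extract whole cultures and matching sterile flasks, so undissolved hormone is counted. Calculate removal as 1 − (culture testosterone ÷ sterile-flask testosterone). Look for metabolites, because disappearance may only mean transformation.

6. Repeat negatives in all three preparations with an additional growth substrate, because some removal requires both food and a carrier.

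7. Accept one reproducibly positive condition, and record it. Claim sole-carbon use only for growth plus removal without added substrate. Label negatives "not detected under these conditions", since carrier needs are known from few strains.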